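Dear student,

Antibacterial screening exists to sort promising compounds from useless ones. With the plant compounds called flavonols, a generous dose can let staphylococci grow where a smaller one holds them back, perhaps because the molecules come out of solution. Generally, when a substance is prone to clumping, a disappointing response to more of it says little about what it could do.

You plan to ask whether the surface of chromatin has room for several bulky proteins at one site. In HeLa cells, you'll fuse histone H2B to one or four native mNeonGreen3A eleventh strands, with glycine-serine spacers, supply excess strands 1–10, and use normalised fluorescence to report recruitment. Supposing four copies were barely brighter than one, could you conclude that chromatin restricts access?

Your test assumes that four hydrophobic segments side by side remain four available sites. But close confinement favours their sticking together, which can withdraw them from use. Your strands stand where the flavonol stood, with repetition supplying the heavy dose. This native array gives only about 1.3 times a single tag's signal, probably because it associates with itself. You could therefore credit chromatin with a limit belonging to your reporter.

Lowering expression, your nearest equivalent to lowering the dose, would leave the repeats just as close together. Rebuild them first. Take the terminal aspartate and two methionines off each, retain the spacers, and try ending them with one or two aspartates, with and without tyrosine at position 12. Screen these as arrays, beside the native one, on a trimmed SUMO domain away from chromatin. Only when one clearly outshines its single tag there should you move it to H2B.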